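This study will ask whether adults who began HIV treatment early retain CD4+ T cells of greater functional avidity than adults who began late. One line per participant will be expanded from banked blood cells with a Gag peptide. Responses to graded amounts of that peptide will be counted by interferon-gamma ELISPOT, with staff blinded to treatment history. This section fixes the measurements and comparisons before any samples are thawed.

The primary outcome will be the lowest peptide concentration yielding raw counts at least twice background and five spots above it, with all higher doses also positive. EC50 will be secondary, because it tracks the dominant clones and barely registers a sensitive minority.

Lines will be tested at their first doubling, after confirmation of similar specific-cell frequencies. Duplicate wells of 30,000 cells will receive 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 or 0.01 nM peptide, alongside six peptide-free wells. We will extend this range if pilot lines respond at 0.01 nM.

Groups will be compared by Mann–Whitney test, with lines positive at the final dose tied. Unfitted curves will be inspected for low-dose tails.

Because larger responses alone lower the outcome, we will attribute a difference to avidity only if backgrounds are comparable and tails persist after normalization to each line's maximum. This outcome has had little validation, so a subset will undergo repeat testing and, where reagents exist, tetramer titration.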